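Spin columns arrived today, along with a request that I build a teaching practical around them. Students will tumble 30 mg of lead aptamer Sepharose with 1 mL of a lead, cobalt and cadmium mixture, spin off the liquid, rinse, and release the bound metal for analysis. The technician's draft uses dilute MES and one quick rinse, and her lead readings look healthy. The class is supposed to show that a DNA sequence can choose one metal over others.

The customary choice is a sparse buffer, so that nothing competes with lead. Unfortunately, nothing then keeps divalent metals off the backbone and resin, and my students could get healthy readings from DNA that recognises nothing.

I will rewrite the draft around plain 5 mM MgCl₂, pH 6.0, which holds that background down, probably by occupying nonspecific sites. The resin gets conditioned in it, and the metals, 30 ng apiece, get diluted in it with a final pH check. The quick rinse becomes ten 500 µL spins of the same solution, giving 5 mL altogether. Everything stays at 4 °C until elution, which takes three room-temperature additions of 250 µL of 1 mM EDTA (pH 6.0), each left for seven minutes before spinning.

Every pair will also handle a poly-T column and account for all three metals in every collected fraction. Packed cartridges should return roughly eight-tenths of the lead with aptamer and one-tenth without, while shedding most cobalt and cadmium. Spinning may wash differently, so I will rehearse both columns myself and add rinses if poly-T keeps too much lead.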